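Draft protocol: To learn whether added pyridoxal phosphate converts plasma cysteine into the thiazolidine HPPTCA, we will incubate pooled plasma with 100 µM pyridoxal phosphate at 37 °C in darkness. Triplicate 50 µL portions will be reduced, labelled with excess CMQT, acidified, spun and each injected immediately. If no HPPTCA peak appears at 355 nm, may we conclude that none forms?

Comments: The draft takes acidification as the end of the chemistry, although unused reagent remains. Denaturing conditions need not halt every reaction, and products can go on accumulating. RNA from worms breaks up even in warm detergent and protease, probably because nucleases aren't yet disabled.

In your tubes, the continuing reaction is the one that makes HPPTCA visible, so an empty trace could hide plentiful adduct. Surplus CMQT labels it slowly once acid is present, probably through ring opening. Unlike the nearly constant cysteine peak, its peak grows for about five hours before stabilising. Please revise as follows.

1. Label with 10 µL of 0.1 M CMQT for five minutes, then add 10 µL of 3 M perchloric acid.
2. Hold for five hours at room temperature, without neutralising or removing CMQT.
3. Treat two controls identically: plasma spiked with fresh HPPTCA, and plasma incubated without added pyridoxal phosphate, since only a rise above the pool's own HPPTCA shows formation.
4. Centrifuge at 12,000 × g for ten minutes and inject within 48 hours.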